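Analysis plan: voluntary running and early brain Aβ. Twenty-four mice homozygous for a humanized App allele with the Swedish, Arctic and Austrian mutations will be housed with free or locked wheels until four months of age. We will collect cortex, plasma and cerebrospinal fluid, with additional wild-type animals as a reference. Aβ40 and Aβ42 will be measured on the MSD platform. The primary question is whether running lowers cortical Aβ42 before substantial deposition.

**Assay choice.** The default is the V-PLEX panel with 4G8 detection. Arctic lies within the 4G8 epitope and outside that of 6E10, but position alone cannot rank the kits. Binding may persist, and background, accessibility and peptide forms also affect sensitivity. For this type of brain, 4G8 is described as more sensitive. Because that claim has a single source and no accompanying data, we will verify it before using study samples.

1. Homogenize cortex in Tris-buffered saline and centrifuge at 100,000 g for one hour. Retain the supernatant, and extract the pellet for three hours in 5 M guanidine.
2. Prepare a knock-in pool of each fraction and run identical dilution series on the 4G8 and 6E10 panels.
3. Begin with soluble extract undiluted, guanidine extract at 1:20, plasma at 1:4 and cerebrospinal fluid near 1:25. Dilute further if tissue proves rich in plaques.
4. Give standards the same guanidine concentration as their samples, which is 250 mM at 1:20.
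5. Adopt the panel that quantifies the pools at the greatest dilution while retaining acceptable linearity and spike recovery. Assess Aβ40 and Aβ42 separately. Synthetic standard curves will not decide the choice.

If only one panel can be purchased, it will be 4G8. The wild-type reference needs it in any case, since it also recognizes mouse Aβ.

**Outcomes.** The primary estimate is the fold change in Aβ42 between running and sedentary homozygotes. Even the more sensitive panel may under-read Arctic peptide, but a constant factor should cancel between these groups. Concentrations will be accompanied by Aβ42/Aβ40, which is unaffected if both peptides share that factor.

Absolute comparisons with wild type will require synthetic calibrators matching each genotype's peptides. Without them, a lower knock-in reading will not be attributed to altered cleavage. Any older cohort or changed extraction will require a fresh kit comparison.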